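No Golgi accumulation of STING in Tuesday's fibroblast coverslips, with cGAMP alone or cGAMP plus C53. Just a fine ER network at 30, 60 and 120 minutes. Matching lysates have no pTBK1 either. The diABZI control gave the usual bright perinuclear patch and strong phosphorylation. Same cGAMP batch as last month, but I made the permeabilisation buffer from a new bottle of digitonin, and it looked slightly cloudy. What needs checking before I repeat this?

Check the digitonin first, because the cGAMP probably never got in. diABZI crosses membranes unaided, so its response shows that the cells, staining and blot are fine. Cloudiness suggests that the digitonin was incompletely dissolved or had precipitated, and potency also varies between lots. Tuesday's C53 arm tells you nothing about C53 yet.

Compare the purity and solubility instructions on the two bottles, then make a fresh stock. Either dissolve it in DMSO or heat an aqueous stock to about 95°C for a few minutes until clear. Dilute it into fresh buffer just before use. If the buffer is cloudy even without digitonin, remake it and check that the pH is about 7 after adding ATP.

Next, titrate on spare fibroblasts at your usual density, trying 0, 2.5, 5, 10 and 20 µg/mL for your normal exposure, typically ten minutes. Include the old bottle if any remains. Add trypan blue immediately, before the membranes reseal, and return duplicate wells to medium. Choose the lowest dose that lets dye into most cells while leaving the duplicates attached and healthy two hours later. Write that dose on the bottle, and repeat the titration whenever the lot changes.

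Before committing more coverslips, run a small pilot with digitonin alone, digitonin plus your usual cGAMP dose, and diABZI, reading pTBK1 or STING localisation at 60 minutes. Also give diABZI to one permeabilised well. If that fails while intact cells respond, the treatment is too harsh, so reduce the dose or exposure.

If dye enters and permeabilised cells respond to diABZI but not cGAMP, thaw a fresh cGAMP aliquot and recheck the dilution. It is fairly stable frozen, so degradation is less likely. Should digitonin remain unreliable, electroporate the cGAMP, or run the C53 comparison with diABZI if the natural ligand isn't essential.

If the repeat is to test the channel, add C53 after Golgi arrival, about 30 to 60 minutes after cGAMP, since earlier addition can trap human STING in pre-Golgi puncta. This may not hold in your cells, so compare both timings on coverslips.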